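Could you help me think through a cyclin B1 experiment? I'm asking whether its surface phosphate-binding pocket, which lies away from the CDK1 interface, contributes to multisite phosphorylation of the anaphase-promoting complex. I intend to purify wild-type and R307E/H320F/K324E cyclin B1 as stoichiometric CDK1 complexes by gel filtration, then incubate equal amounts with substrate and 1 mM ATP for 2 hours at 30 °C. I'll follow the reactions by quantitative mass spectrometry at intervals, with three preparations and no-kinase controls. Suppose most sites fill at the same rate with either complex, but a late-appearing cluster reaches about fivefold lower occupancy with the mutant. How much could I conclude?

The telling detail is that most sites fill at the same rate with both complexes. Three substitutions, two of them charge reversals, could make one wonder about a poorly folded cyclin that activates CDK1 weakly. But that would slow phosphorylation across the board, and because you are measuring rates, saturation at the endpoint could not hide it. Normal kinetics at most sites, together with stoichiometric complexes on gel filtration, make a general defect an implausible explanation for a fivefold loss at one cluster.

You could therefore conclude, given agreement across your three preparations, that the pocket is dispensable for general CDK1 activity but is needed for efficient phosphorylation of a specific subset of anaphase-promoting complex sites in vitro. The cluster's late appearance fits a priming mechanism, in which an earlier phosphate docks in the pocket and positions CDK1 for otherwise poor sites. Identifying that phosphate would be a follow-up, but the pocket's contribution to multisite phosphorylation would already be well supported.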